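When a recipe leaves out something cells need, we tend to blame the cells. Shine red light on retinal pigment cells in plain buffer, and their nitric oxide signal doesn't budge. You might call them insensitive. Yet with pyruvate present the signal rises, possibly because of how that fuel feeds respiration.

Or take E. coli with citrate synthase weakened to divert carbon into a product. On glucose alone, the mutants lose to the wild type. With a few amino acids they win, probably because they can now build enough enzyme. Each apparent inability depends on the surrounding liquid.

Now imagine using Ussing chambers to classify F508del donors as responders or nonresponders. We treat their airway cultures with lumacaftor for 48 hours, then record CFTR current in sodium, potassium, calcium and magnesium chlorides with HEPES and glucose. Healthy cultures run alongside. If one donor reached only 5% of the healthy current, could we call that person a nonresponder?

Notice that we're judging capacity in a six-ingredient bath, where anything missing could set the ceiling. Our donor's cells resemble those weakened bacteria, needing something the healthy reference can manage without. The analogy can't tell you what. You have to know that it's phosphate, whose uptake probably helps the mutant channel open. We could be writing off a responsive donor.

So no, we couldn't. Leaving out phosphate cuts lumacaftor-rescued airway current to around two-fifths, with no detectable loss in wild-type, and dividing one by the other cancels nothing. Don't just multiply the answer up. Record again with about 3.6 mM phosphate on both sides, include vehicle-treated cultures, and keep sodium in the apical bath, since the benefit vanishes without it.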